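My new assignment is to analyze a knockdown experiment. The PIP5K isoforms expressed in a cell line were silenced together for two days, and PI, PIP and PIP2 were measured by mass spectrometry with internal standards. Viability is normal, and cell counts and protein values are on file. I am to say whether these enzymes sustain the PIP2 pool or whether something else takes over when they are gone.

Most people would divide everything by PI and read flat PIP2 with raised PIP as compensation behind a blocked step. I cannot do that yet, because combined knockdown can itself lower PI in living cells. That evidence comes from one cell line, and its size, cause and generality are unknown.

The fold change in a ratio equals the lipid's fold change per cell divided by that of PI. If PI and PIP2 both fall to 0.8 while PIP stays put, I get 1.0 for PIP2/PI and 1.25 for PIP/PI. Tight replicates would repeat that error faithfully, and internal standards correct only for recovery.

First, I will divide PI by its internal standard alone and compare identically seeded treated and control cultures within each experiment. Counts or protein will help me tell fewer cells from less PI per cell. If the confidence interval excludes any shift that would alter my conclusion, I will keep the ratios for their precision.

Second, if PI has moved, I will report each lipid against its own standard and an independent measure of input.

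Third, I will test that measure, since protein, a loading control and other phospholipids may all be too noisy. For 80% power I need about 16 × (CV/d)² replicates per group, where CV is the controls' coefficient of variation and d is the fractional change. A CV of 0.25 and a 20% change would require 25. If my data cannot resolve the change, I will call it undetermined.

Fourth, I will move to a pan-PIP5K inhibitor series lasting about 30 minutes. I must titrate in cells, which may need micromolar doses, far above those for purified enzyme. I will recheck PI, especially near the solubility limit, and confirm with a second compound, remembering that related compounds can share off-target effects.

Finally, only if PIP2 abundance proves to be maintained will I consider compensation and blot for any remaining isoforms.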